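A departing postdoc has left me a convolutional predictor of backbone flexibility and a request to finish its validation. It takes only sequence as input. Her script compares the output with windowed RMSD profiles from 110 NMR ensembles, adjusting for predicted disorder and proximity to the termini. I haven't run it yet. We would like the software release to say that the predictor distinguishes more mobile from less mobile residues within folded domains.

What is the least capable predictor that would satisfy her script? One that labels every loop as mobile would probably do it. Neither adjustment removes the contrast between loops and regular structure within a fold, so the script can't settle our claim.

I'll add that crude predictor explicitly, using secondary structure predicted from sequence, with helix, strand and coil mapped to 1, 2 and 3. For each ensemble, I'll take the network's Spearman correlation with RMSD minus the crude predictor's, with midranks for ties. The release will claim an improvement only if those differences have a positive median and pass a Wilcoxon signed-rank test. Comparing two medians by eye won't do. Her adjusted analysis can stay as a supplement once it also controls for secondary structure.

I shouldn't measure us against a perfect 1, either. A simulator such as CABSflex manages around 0.7 when handed an experimental structure. That figure is only a loose guide for small proteins, so I'll run it on ours. Our wording will stop at ranking local ensemble variability.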